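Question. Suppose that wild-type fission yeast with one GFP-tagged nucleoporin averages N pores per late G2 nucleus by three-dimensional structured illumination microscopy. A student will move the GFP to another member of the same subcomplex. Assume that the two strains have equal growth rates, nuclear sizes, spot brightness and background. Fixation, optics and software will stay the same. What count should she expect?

Model answer. The obvious concern is that fainter spots would be lost in the noise, but brightness and background are equal.

What remains is that a number obtained with one probe is being used to predict the reading from another. Such a number reflects the probe as well as the specimen, so identical specimens need not give identical readings. Here N belongs to wild-type nuclei as seen through the first nucleoporin. If the student treats it as the correct answer, she may discard a sound strain for falling short, or credit it with extra pores for exceeding it.

She cannot predict the count from these facts. Fission yeast pore counts differ reproducibly between markers, for reasons still unresolved, and matching brightness and subcomplex does not make them transferable. Her mean could be above, below or close to N. She should establish a new wild-type baseline over independent replicates, imaging the old strain alongside at the same stage each time. In later experiments she should use the new marker in every condition, and divide each pore density by the mean of the same-marker control from that experiment.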